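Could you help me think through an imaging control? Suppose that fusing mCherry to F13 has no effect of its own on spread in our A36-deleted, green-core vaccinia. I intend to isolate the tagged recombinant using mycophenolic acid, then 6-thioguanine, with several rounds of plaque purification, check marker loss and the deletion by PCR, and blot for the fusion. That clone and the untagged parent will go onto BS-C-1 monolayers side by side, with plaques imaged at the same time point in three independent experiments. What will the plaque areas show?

I start from the fact that losing A36 impairs transport of wrapped virions and abolishes actin tails, so the parent should make small plaques. If the fusion is neutral, any difference must come from something else acquired during isolation.

My main concern is that a single clone could carry an unrelated mutation affecting spread, which neither the PCR nor the blot would reveal. Picking conspicuously large plaques could favour such a variant. However, it would have to arise and be picked within a few rounds, and vaccinia has a fairly low mutation rate. The drugs select for gain and loss of gpt, with no direct reward for better spread. I think this is unlikely if typical plaques are picked, although a second independent clone would be my first check on any surprising difference.

I also wonder about a retained marker or leftover parent, but reverse selection, plaque purification and the planned checks cover those well.

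I therefore expect both viruses to make similarly small plaques, with overlapping area distributions and a tagged-to-parent ratio near one. I would measure both in the shared green channel with the same threshold, since the red signal could outline plaques differently.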